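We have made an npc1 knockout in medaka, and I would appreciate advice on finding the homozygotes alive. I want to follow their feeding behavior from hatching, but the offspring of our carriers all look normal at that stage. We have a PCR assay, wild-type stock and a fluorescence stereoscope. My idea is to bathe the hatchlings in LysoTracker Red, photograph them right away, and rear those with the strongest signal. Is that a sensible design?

Test how long the signal lasts. In 3-day-old zebrafish, npc1 nulls are only marginally brighter just after staining, so immediate selection admits normal siblings. They become recognizable after about two hours in clean water, when their olfactory placodes still shine and the others have dimmed. Whether medaka behave similarly needs checking, so begin with a pilot.

Borrow the zebrafish conditions of 1 µM LysoTracker Red for one hour in darkness, and include wild types. Rinse three times, then house the hatchlings individually in dye-free medium, dark and at their usual temperature. Photograph the olfactory organs at one, two and three hours with constant exposure. Renew the medium and continue if the wild types stay bright.

Next, genotype every fish. At each interval, divide the number of bright homozygotes by all bright fish to get purity, and by all homozygotes to get recovery. Adopt a wait that gives high purity with adequate recovery, or rely on PCR if none does. Also compare feeding in stained and unstained wild types before assuming the dye is harmless.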